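Calcein staining is meant to measure a drug-export pump: the more dye expelled, the dimmer the cells. Yet intestinal organoids from colonized animals can be brighter despite higher pump expression in the tissue, possibly because microbes also induce the enzymes that activate the dye.

Paired sucrose pulses measure how quickly neurons replenish vesicles. Sucrose can also increase the resistance through which current is recorded, making the second response smaller and recovery seem poorer. The common thread, without a common mechanism, is interference with the means of detection.

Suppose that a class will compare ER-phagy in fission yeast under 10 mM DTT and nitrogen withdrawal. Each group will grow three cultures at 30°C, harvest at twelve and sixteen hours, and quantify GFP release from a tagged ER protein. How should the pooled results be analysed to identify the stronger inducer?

An intermediate step separates the event from the number recorded, and statistics cannot tell which of them a treatment has changed.

| Treatment | Target of measurement | Intermediate step |
|---|---|---|
| Colonization | Export | Dye activation |
| Sucrose | Refilling | Electrical access |
| DTT | ER delivery | Vacuolar proteolysis |

DTT can inhibit the proteolysis that frees GFP. The class could therefore find a significant advantage for starvation when the true order is reversed, although evidence for such reversal is slim.

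Build the analysis on capture instead. Treat fsc1Δ cells, whose autophagosomes fuse poorly with vacuoles, and examine more than 50 cells per condition by electron microscopy. Compare membrane-containing autophagosomes per cell at matched times, with untreated controls and cultures as replicates. Support this by imaging vacuolar delivery in wild-type cells. A class using budding yeast should rank by delivery alone, because DTT-induced uptake there needs no autophagosomes.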